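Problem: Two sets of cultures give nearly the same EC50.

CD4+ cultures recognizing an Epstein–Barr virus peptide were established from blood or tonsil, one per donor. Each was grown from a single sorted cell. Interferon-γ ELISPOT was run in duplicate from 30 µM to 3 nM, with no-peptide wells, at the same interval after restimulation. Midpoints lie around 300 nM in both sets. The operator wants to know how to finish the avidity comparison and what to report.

Each culture came from one cell, so it is a clone whose members share the same receptor. EC50 can mislead in polyclonal lines, where a minority of sensitive clones adds a low-dose tail and scarcely changes the midpoint. Such lines call for titration to about 10 pM and comparison of the lowest positive doses. These cultures have no second clone to conceal, so EC50 is the appropriate measure and the standard analysis applies.

1. Check the wells. Duplicates should agree, no-peptide counts should be low, and spots at the top doses should be separate enough to count.
2. Subtract each culture's mean background and plot its counts against log concentration.
3. Confirm that each curve approaches baseline and reaches a plateau. The present range extends two logs on either side of the midpoint, which should be ample. Add doses only for a culture whose curve is incomplete.
4. Fit response = top × C^h/(C^h + EC50^h), where C is peptide concentration and h is the slope. Look at the residuals to make sure the fit follows the points.
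5. Repeat several titrations on another day to learn how much EC50 varies between runs. Average repeated values on the log scale, so that each donor contributes one number.
6. Compare log EC50 between blood and tonsil with Welch's t test, or use a Mann–Whitney test if the values are clearly skewed.
7. Report the individual values, the geometric mean for each tissue, and the ratio of those means with its 95% confidence interval.

If that interval is narrow and includes one, report that the two sets of clones have similar functional avidity. If it is wide, say that the comparison is imprecise and needs more donors. In either case, the conclusion concerns the clones tested, which may not represent every specific cell in the tissue.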